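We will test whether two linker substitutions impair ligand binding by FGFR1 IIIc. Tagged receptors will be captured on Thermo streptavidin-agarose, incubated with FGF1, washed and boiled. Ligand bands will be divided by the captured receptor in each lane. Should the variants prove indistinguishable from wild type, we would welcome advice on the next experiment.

Most reviewers would worry about unequal expression, but dividing by captured receptor already allows for that. My concern is that the assay credits the receptor with everything held by the support. Porous solids have enough surface to retain molecules that nobody meant them to catch. Some nitrocellulose membranes used to collect protein-linked RNA also keep unlinked RNA, though the mechanism there is unknown.

In this proposal, boiling would pool ligand from the resin with ligand from the receptor. If the two contributions were equal for wild type, a dead variant would look half active, and greater background could conceal the defect entirely.

The next experiment, and preferably the first, should use FGF2. FGF1 can bind strongly to this resin, while FGF2, although more basic, is recovered in a receptor-dependent way. Incubate each sample with 5 µg for one hour at 4°C. Wash with lysis buffer containing 0.3% Nonidet P-40 and then with PBS. Include ligand with empty resin, check that its band is much weaker than wild type's, and subtract it before normalising.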